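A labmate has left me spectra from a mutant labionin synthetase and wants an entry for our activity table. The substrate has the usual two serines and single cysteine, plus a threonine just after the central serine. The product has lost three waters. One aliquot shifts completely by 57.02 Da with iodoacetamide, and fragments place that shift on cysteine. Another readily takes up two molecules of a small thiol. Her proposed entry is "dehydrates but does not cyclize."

Could properly cyclized product be fooling us? It can when a closed labionin activates the adjacent, in-ring dehydrobutyrine, which then takes up thiol under mild conditions. That requires the cysteine to be locked in a thioether, and ours alkylates completely. With no labionin present, that activation is ruled out. The straightforward assignment is two unconsumed dehydroalanines accepting thiol while the linear dehydrobutyrine stays largely untouched. I will check the adduct positions by MS/MS as usual and enter her description in the table.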